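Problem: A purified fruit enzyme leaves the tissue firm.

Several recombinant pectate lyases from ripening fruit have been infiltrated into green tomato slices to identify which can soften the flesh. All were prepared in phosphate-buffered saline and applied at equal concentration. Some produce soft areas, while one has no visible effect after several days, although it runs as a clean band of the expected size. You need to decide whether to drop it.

Possible cause: The saline may be far from this enzyme's pH optimum. Even related lyases can prefer anything from acidic to alkaline conditions, so identical buffers do not give them equal chances. Phosphate also precipitates the calcium they need.

Remedy:

1. Determine a pH curve for every candidate, including the apparent successes. Monitor 235 nm with 0.2% polygalacturonate and 0.1 mM calcium chloride, using overlapping phosphate-free buffers between pH 3.8 and 10.
2. Move each protein by dialysis into its best buffer. Remove precipitate and verify concentration and activity.
3. Repeat the infiltration at 0.3 to 0.5 mg/mL, holding calcium constant. Treat adjacent tissue with the corresponding final dialysate and with inactivated protein. Use milder buffer if the dialysate causes damage.
4. Compare firmness against those controls from five hours up to seven days. Reassay any remaining failure before dropping it.

Limits: The direct evidence is sparse and comes from leaves, so confirm the effect by running the old buffer alongside. To judge softening under ripening conditions, also compare the candidates at the pH of the fruit's cell walls.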